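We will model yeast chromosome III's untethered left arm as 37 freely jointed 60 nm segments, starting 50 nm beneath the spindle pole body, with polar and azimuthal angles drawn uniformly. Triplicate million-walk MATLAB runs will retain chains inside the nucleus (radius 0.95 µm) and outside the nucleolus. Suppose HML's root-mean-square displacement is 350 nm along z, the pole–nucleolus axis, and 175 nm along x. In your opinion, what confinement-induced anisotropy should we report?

Drawing the polar angle uniformly oversamples directions near the poles. Each step then puts half its mean squared length along z and a quarter along x, so even an unconfined chain has an RMS ratio of √2, about 1.41. That is a large part of your ratio of 2, and triplicate runs will simply reproduce it. Dividing it out is unreliable because the bias also changes which chains are rejected.

Draw cos θ uniformly between −1 and 1, confirm that unconfined walks are isotropic, and measure spread about HML's mean position. Report no confinement-induced anisotropy until that rerun, since the twofold figure is inflated by the sampling.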